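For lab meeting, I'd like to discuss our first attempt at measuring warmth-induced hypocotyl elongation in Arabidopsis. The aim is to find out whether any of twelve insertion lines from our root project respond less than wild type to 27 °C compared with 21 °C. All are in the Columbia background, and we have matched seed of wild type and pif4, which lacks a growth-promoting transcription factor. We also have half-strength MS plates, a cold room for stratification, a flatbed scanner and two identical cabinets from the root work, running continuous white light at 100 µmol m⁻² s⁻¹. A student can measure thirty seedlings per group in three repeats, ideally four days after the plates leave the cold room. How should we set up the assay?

The easy version is to put plates in the two cabinets as they stand and scan on day four. Since we are looking for reduced responses, though, wild type has to elongate enough for a partial loss to show. Would it?

The seed and background are matched, thirty seedlings in three repeats is reasonable, and pif4 is the right low-response control. Identical cabinets should give similar illumination. But that illumination was chosen for roots. From what I know of this pathway, warmth promotes growth partly by hastening phytochrome B inactivation and freeing PIF4, while blue light acting through cryptochrome 1 restrains PIF4. Continuous white light at 100 µmol keeps that brake on. After only four days at a moderate 27 °C, we risk very short hypocotyls and a difference too small to subdivide on a scanner. Including pif4 would expose that problem without curing it.

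Could we just wait longer? That costs the student's schedule and leaves the inhibition in place. Short days would lengthen hypocotyls but bring in clock-dependent night growth. Dimming the white light would probably help, although it retains some blue. Continuous red removes that input while keeping phytochrome active and the cool seedlings reasonably short, so I expect it to give the clearest response in four days.

Warmth also speeds germination, which could pass for elongation in such young seedlings. A shared first day at 21 °C should reduce that head start. Some root lines may simply grow poorly, but comparing each with itself across temperatures largely handles that.

I'm fairly confident the lighting is worth changing, even though white light might give some response. Let's fit both cabinets with red LEDs at about 50 µmol m⁻² s⁻¹, with the white lamps off. We stratify on half-strength MS, give everything one day at 21 °C, then split for three days at 21 or 27 °C and compare each line's warm-to-cool length ratio with wild type's. Run wild type and pif4 alone first, and start the twelve lines once those separate clearly.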